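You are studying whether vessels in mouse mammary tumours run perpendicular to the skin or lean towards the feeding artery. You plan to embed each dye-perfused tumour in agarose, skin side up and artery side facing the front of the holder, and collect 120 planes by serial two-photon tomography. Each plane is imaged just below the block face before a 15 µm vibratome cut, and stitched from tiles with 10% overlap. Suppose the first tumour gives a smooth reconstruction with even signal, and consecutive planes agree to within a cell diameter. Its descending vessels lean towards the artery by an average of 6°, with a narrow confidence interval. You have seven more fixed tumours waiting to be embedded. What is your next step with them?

The first tumour gives a clean reconstruction and a tight estimate, so the natural move is to embed the other seven identically. Before doing that, let us work out what a 6° lean means at the microscope.

Over one 15 µm step, it is a sideways displacement of about 1.6 µm. Over 120 planes, that adds up to roughly 190 µm. Agreement between consecutive planes to within a cell diameter therefore cannot exclude a steady drift large enough to produce your whole result.

What could displace the vessels? Cutting distortion is an unlikely culprit, because each plane is imaged before it is cut. Random stitching errors would give seams or jitter rather than a consistent slope. Patchy perfusion could bias which vessels you see, but the even signal argues against it.

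A slight mismatch between the direction in which the stage rises and the vertical assumed by the software is harder to dismiss. So is a block that creeps a little with every blade pass. Either would shear the stack smoothly, making upright vessels lean together. The narrow confidence interval offers no protection, since every vessel would share the error.

Now notice that your artery always faces the front. Leaning towards the artery and leaning towards the front of the instrument are the same measurement, and seven identical mountings would never separate them. Turning a tumour around does, because a biological lean follows the artery while an instrumental lean keeps its direction in the holder.

Embed all seven skin side up, randomly assigning four with the artery facing the back and three with it facing the front, and keep acquisition unchanged. Measuring lean towards the front, half the difference between the group means estimates the arterial effect, and their average estimates the instrumental bias. I am confident this separates the two, but I would treat the 6° as unproven until it reverses with the tumour.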